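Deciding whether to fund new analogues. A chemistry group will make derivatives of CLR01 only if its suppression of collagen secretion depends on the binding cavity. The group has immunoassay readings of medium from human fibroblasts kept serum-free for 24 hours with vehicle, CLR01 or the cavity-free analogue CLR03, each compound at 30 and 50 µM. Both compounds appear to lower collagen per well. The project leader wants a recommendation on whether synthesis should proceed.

Cancelling because the control also works would be premature. Fewer healthy cells secrete less collagen, and removing a molecule's binding arms need not remove its toxicity. Under these conditions CLR03 can depress viability at concentrations exceeding 16.7 µM, whereas CLR01 is generally tolerated through 50 µM. Similar readings could thus have different causes.

The decision first requires a tolerated range for CLR03 itself. Its onset of toxicity is poorly defined, so 30 µM is suspect rather than proven harmful. Titrate both compounds at the assay's density, medium and duration, including several points from 15 to 50 µM. Measure MTT and count nuclei, with an acceptance limit fixed beforehand, such as 90% of vehicle.

Next, repeat the secretion assay at shared, acceptable concentrations, for example 8 and 16 µM. Assess CLR01 above the control's limit against vehicle, with viability measured alongside.

Synthesis is supported if CLR01 lowers collagen where matched CLR03 leaves both collagen and cell number unchanged. If suppression occurs only beyond the control's limit, report that the funding criterion remains untested.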